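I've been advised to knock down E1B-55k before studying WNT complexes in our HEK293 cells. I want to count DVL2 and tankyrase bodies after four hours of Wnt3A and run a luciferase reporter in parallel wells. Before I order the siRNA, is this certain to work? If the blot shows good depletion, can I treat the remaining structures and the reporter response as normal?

No. Knockdown largely disperses the bodies, but it doesn't establish that what remains is normal. In HEK293, E1B-55k drives endogenous DVL2, tankyrase, AXIN1 and APC into large perinuclear bodies that persist under Wnt3A. Depletion removes about three quarters of the spherical ones, with little loss of DVL2 or tankyrase protein, though tankyrase-containing rods can stay behind.

It also cuts Wnt3A-driven reporter induction roughly in half. You can't attribute that to dispersal or call it restored signaling, because E1B-55k may influence the pathway separately, for instance through p53.

Do order the siRNA. Transfect it at 40 nM beside a control, refresh the medium at 24 hours, and time your stimulation so that you fix and lyse at 72 hours. Results are mixed across labs, so co-stain E1B-55k and tankyrase and count about 100 of your cells per condition. Expect bodies in the controls to carry E1B-55k and to become scarcer with depletion. Report those as E1B-55k-dependent, and repeat both Wnt3A assays in a line lacking E1B-55k for your claims about normal signaling.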